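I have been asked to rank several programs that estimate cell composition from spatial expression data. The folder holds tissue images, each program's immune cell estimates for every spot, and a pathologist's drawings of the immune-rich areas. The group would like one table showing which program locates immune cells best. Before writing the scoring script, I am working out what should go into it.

A rushed table could punish a program for being right. The drawings may leave out whole dense infiltrates, so I cannot assume that the remaining tissue is negative. I will first pool every program's high-scoring unmarked spots, then mix in as many random spots and some marked ones. A second pathologist should grade their shuffled image crops without knowing the groups or scores. If the disputed spots grade above the random ones and look like the marked ones, I have evidence of gaps in the drawings. Predictions alone will never justify my changing a label.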